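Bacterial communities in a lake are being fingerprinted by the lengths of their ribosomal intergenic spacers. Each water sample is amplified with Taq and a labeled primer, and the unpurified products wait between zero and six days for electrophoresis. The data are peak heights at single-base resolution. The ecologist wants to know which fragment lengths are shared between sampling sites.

A fragment of templated length L becomes N = L + 1 through A-tailing. Surviving Taq can add another base, even at 4°C, especially under conditions favoring tailing. Each N+1 molecule consumes one N, so for a single-strain control, peak heights give the converted fraction f = H(N+1)/[H(N) + H(N+1)]. As f approaches one, matching by length mistakes one organism for another.

Conversion requires active enzyme, so immediately after cycling, freeze at −20°C, or add three volumes of formamide or EDTA to about 3 mM. Susceptibility here is uncertain, so compare f in fresh, stored and stabilized control aliquots.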